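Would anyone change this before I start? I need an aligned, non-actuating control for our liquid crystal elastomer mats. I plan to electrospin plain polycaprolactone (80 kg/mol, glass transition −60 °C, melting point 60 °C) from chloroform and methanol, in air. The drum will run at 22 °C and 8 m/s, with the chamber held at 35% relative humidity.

Best answer: Drifting humidity is the usual concern with volatile solvents, but yours is controlled.

You are collecting a polymer above its glass transition, which can mean that fibers keep flowing until a reaction fixes them. Soft liquid crystal acrylates photocured in air behave that way, and a drum near 50 °C can improve their shape and alignment, probably by hastening the cure.

That benefit requires a curing reaction to hasten, and plain polycaprolactone has none. Its long, entangled chains solidify by drying and crystallizing, which they do readily at room temperature. The crystals then hold the fibers in shape despite the low glass transition. Run it as written, with the drum at 22 °C.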